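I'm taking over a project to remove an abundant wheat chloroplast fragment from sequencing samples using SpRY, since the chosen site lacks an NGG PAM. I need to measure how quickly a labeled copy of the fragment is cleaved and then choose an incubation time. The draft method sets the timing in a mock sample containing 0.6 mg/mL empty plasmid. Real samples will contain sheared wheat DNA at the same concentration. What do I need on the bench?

The mock sample matches the real one in mass but not in kind of DNA. SpRY and SpG cut slowly in that much plasmid, yet undetectably in an equal amount of sheared salmon sperm DNA. Wild-type SpCas9 can keep much the same fast rate across that swap while cutting just a fifth or so of its target. I can't assume wheat is as inhibitory as salmon, or as mild as plasmid.

So I need three tubes with my enzyme, guide and labeled fragment: one without background, one with plasmid and one with our wheat preparation. Aliquots at a minute, ten minutes and two hours will show what proportion of the input is cut. For depletion, the final extent matters as much as the speed, and I'll record both without rescaling.

If wheat and plasmid part ways, or neither allows cutting, I'll see whether reducing each to 0.2, 0.05 and 0.01 mg/mL helps before adding hours. The loading and timing in the final method will come from the wheat tubes.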